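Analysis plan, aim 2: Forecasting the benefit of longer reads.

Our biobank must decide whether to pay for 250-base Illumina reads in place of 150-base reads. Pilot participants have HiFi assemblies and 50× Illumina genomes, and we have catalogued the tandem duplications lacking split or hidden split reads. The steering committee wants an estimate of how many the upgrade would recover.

A hasty forecast would blame every miss on repeats outrunning the reads, although most missed duplications already have distinguishable junctions and lack accurate reads.

We will therefore tile each verified alternative allele with all breakpoint-crossing windows at both lengths, scoring the fraction that fit the duplication-edited reference better than the unedited one. We will also count pilot reads crossing that allele's junction perfectly.

Well-covered sites rising from below 0.3 to at least 0.5 will count as plausible gains. Already distinctive sites with under five perfect reads will need test sequencing before we promise recovery.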